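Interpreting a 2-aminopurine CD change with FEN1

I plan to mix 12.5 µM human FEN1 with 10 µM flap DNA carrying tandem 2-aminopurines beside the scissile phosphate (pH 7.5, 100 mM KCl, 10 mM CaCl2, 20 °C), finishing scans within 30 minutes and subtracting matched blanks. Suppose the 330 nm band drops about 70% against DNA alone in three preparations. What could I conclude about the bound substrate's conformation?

You could conclude that FEN1 binding substantially changes the stacking of the two bases beside the scissile phosphate in the intact substrate. That is consistent with the enzyme distorting the end of the duplex to position the phosphate for cleavage.

The band near 330 nm comes largely from exciton coupling between the adjacent 2-aminopurines, which depends on their separation and relative orientation. Protein and normal bases absorb very little there, so after blank subtraction the signal reports on that particular pair. A reproducible 70% loss means that they have moved well away from their arrangement in free DNA. Your concentrations are far above the nanomolar dissociation constants typical of good flap substrates, and the enzyme is in excess, so most of the DNA should be bound.

With that much enzyme, could the drop come from cleavage instead? A large share of the DNA would have to be cut within 30 minutes. Calcium supports substrate binding by FEN1 but does not support meaningful catalysis, and at 10 mM it also outcompetes trace magnesium for the active site. The DNA will remain essentially intact during your scans at 20 °C, so you can assign the change to the enzyme–substrate complex.

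The size of the drop does not translate directly into a fraction of unpaired molecules. CD averages over the sample, so nearly complete loss of coupling in about 70% of molecules would look like partial loss in all of them. Coupling can also weaken through base unpairing or through a change in twist with pairing retained. The conclusion to report is that, in calcium, FEN1 holds the uncleaved substrate in a conformation with markedly altered local base stacking at the cleavage site.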